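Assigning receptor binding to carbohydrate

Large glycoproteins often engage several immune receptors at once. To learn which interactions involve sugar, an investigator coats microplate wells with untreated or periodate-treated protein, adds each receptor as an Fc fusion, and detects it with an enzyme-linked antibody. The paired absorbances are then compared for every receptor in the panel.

A quick reading would wrongly classify every undiminished signal as glycan-independent. Periodate spares residues lacking vicinal diols, and damaging their outer neighbors may make them more accessible. Strong binding to terminal sugars should therefore decline, while weak binding can strengthen if the relevant sugar is present. On galactose-rich hemocyanins, anticipate less mannose receptor binding but more MGL binding, even where PNGase F leaves MGL unaffected. The mechanism remains unproven. Titrate the oxidant against mock-treated protein, and test any increase with competing sugar, EDTA and other Fc fusions.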